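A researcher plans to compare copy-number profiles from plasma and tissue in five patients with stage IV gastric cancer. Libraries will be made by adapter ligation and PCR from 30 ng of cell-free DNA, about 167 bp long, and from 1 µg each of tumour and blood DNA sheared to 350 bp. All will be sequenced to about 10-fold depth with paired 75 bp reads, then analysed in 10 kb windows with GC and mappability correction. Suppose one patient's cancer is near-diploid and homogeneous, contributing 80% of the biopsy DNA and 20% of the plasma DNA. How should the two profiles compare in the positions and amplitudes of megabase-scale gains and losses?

The first consideration is whether the small plasma input runs out of distinct molecules. At roughly 3.3 pg per haploid genome, 30 ng contains about 9,000 genome copies. Even 10% library conversion leaves about 900-fold coverage, far above the 10-fold being sequenced, so complexity is not limiting. That depth requires roughly 200 million read pairs, or 650 per 10 kb window. Paired 75 bp reads barely overlap on 167 bp fragments, so both library types give similar counts. Counting noise is about 4% per window and 0.4% per megabase.

A second concern is that nucleases cut preferentially between nucleosomes, potentially leaving parts of the genome unrepresented in plasma. However, this pattern repeats roughly every 200 bp, and exposed regulatory regions generally span hundreds of bases to a few kilobases. Each window averages over about 50 nucleosomes, and each megabase over 5,000. Broader chromatin effects may leave waves of a few percent after correction, but hiding a single-copy change would require an opposing bias of about 10% across the whole segment. That is unlikely.

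The main difference is dilution by normal DNA. In a near-diploid cancer, relative depth is 1 + f(C − 2)/2, where f is the tumour fraction and C is the copy number. A single-copy gain gives 1.40 in tissue and 1.10 in plasma, while a single-copy loss gives 0.60 and 0.90. Both plasma shifts comfortably exceed megabase-scale noise.

The profiles should therefore show the same megabase-scale gains and losses at the same positions, with plasma deviations about one quarter as large on a linear scale. In log2 units, single-copy gains should be about +0.49 in tissue and +0.14 in plasma, and losses about −0.74 and −0.15. Plasma boundaries will be somewhat less sharply located, and the smallest events less confidently called.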